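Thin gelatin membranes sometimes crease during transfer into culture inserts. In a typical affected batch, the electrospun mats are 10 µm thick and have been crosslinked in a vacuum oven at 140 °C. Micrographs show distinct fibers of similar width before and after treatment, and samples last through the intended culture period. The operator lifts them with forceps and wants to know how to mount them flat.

The standard remedy is a supporting frame, whose weakness is that it cannot protect fibers from moisture. That matters over aqueous glutaraldehyde, where humid vapor can fuse gelatin and a thick, soluble underlayer of polyvinylpyrrolidone fibers may spare it. These mats, however, are crosslinked by dry heat under vacuum, so there is no humid exposure to guard against.

Use the frame. Attach it before lifting the mat, carry it by the edges, clamp the membrane flat while dry, and trim the excess. Keep the existing spinning and oven procedures.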